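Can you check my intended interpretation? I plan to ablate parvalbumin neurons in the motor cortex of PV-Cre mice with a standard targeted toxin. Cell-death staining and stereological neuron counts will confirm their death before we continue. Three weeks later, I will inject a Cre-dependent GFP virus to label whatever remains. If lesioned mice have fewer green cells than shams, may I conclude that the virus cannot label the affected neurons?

Yes, you may. That conclusion becomes risky when a treatment removes the marker and leaves the neuron alive. Prenatal valproate does this in neonatal mouse prefrontal cortex, where extra parvalbumin-negative neurons contain Cre and remain within reach of a virus. In such cases you would judge access by staining for Cre itself.

Your design establishes death independently of parvalbumin expression. The affected cells will be gone, leaving nothing for the virus to enter, so the ordinary comparison is sufficient.

1. Give lesioned and sham mice the same virus lot, volume and expression time, at the same coordinates.
2. Include Cre-negative animals as the usual control for leak.
3. Verify injection placement, so that a missed site is not scored as cell loss.
4. Count green cells in matched volumes of cortex, blind to group, and compare the groups with the animal as the unit.

Report a reduction as loss of the ablated neurons, and treat the remaining green cells as the survivors.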